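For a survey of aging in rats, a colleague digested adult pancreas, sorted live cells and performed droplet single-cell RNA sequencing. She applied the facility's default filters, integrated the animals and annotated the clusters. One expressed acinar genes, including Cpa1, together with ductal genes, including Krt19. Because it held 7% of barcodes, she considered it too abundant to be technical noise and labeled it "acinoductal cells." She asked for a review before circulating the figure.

Abundance does not establish this identity. Acinar cells adjoin the ends of ducts, and incompletely separated neighbors can drive doublet estimates to roughly 30%, sorted or not. Defaults based on loading cover only random co-capture.

Recluster each rat separately and score cell cycle, retaining Mki67-positive proliferating populations. Average the acinar and ductal mean normalized profiles to make a synthetic doublet. Correlate the disputed cluster's mean with this mixture and with each parent. Remove it as putative doublets only if the mixture correlation reaches 0.99, UMI and gene counts exceed both parents, distinguishing markers are absent, and DoubletFinder calls concentrate there (20% expected, pN = 0.25, pK swept per sample). Then merge the cleaned rats and repeat at 10%.

These cutoffs are rules of thumb, and acinar cells really can acquire ductal features. Keep the cluster if it has singlet-level counts or markers of its own. The new name should wait until tissue staining shows both programs inside individual cells.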